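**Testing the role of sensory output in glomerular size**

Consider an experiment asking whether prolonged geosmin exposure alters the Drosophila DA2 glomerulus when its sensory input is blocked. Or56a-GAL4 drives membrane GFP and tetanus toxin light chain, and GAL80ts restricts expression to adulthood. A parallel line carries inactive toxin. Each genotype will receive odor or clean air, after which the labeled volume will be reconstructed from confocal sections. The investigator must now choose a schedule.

The temperature shift determines the toxin dose, and that dose should be the smallest that blocks release. A week or more at 30°C risks damaging the axons, particularly in young adults. Damaged terminals would probably distort the volume or conceal growth. Inactive toxin cannot resolve the ambiguity, since it neither silences nor injures.

1. Rear all groups at 17°C, and hold the adults there for about eight days. This wait makes them less vulnerable and should not be skipped.
2. Induce at 27.5°C for approximately four days, delivering geosmin or air during that period.
3. Dissect near day 12. Score beading, fragmentation and axon loss blind before reconstructing anything.
4. Divide each volume by the median for air-exposed flies of its genotype. Use raw volumes to assess silencing alone.

The age and temperature derive from experience with one receptor class and may not eliminate injury. If damage appears, use older flies or a cooler or briefer induction. Confirm the block by imaging odor responses in projection neurons. Plasticity restricted to the first days of adulthood lies beyond this schedule's reach.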